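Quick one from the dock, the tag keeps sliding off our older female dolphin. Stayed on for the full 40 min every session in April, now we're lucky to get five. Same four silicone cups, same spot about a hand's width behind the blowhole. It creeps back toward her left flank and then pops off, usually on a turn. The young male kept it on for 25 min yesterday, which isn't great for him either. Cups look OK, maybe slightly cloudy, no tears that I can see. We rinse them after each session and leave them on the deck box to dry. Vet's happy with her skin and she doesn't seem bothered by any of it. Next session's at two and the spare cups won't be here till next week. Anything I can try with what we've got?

My best bet is a film of skin oil or sunscreen on the cups, perhaps with weathering from the deck box, since both animals are affected. Wash them in warm water and unscented dish soap, wipe with isopropyl alcohol, rinse thoroughly and air dry.

Before two, stick the tag on wet glass for 40 minutes and tug each cup sideways. If one lifts, its rim has probably warped. A few minutes in hot water, off the tag, may restore it. Put the best cups in front.

If all four hold, suspect shedding skin. Wipe the spot with a wet cloth, using hands that haven't touched fish, and seat the tag pointing straight ahead.

Should it still creep, run short, straight trials until the spares arrive. Store the cups indoors from now on.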